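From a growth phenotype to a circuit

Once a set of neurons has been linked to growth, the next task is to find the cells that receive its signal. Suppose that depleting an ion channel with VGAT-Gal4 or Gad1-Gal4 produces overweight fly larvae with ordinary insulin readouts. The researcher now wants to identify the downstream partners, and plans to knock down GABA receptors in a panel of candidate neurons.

Such a screen presumes that the signal is GABA, which these weights cannot show. The customary drivers cover different larval populations, both containing GABA-negative cells. VGAT-Gal4, unlike Gad1-Gal4, also reaches the insulin-producing cells (IPCs). These may alter size even when insulin readouts are ordinary, so the apparent agreement could conceal two circuits.

The source should therefore be settled first. Stain both reporter patterns for GABA and Ilp2 when the weights begin to diverge, and deplete the channel using Ilp2-Gal4. Most importantly, repeat the VGAT-Gal4 knockdown with and without Ilp2-LexA plus LexAop-Gal80, comparing each with matched controls by sex. This pairing is not yet established, so confirm that it extinguishes the reporter in IPCs.

A return to normal weight directs the search for that driver's partners towards IPC outputs. A partial return suggests several sources, and no change points outside IPCs. The receptor screen becomes well founded once an intersectional experiment, checked by GABA staining, shows that GABA-positive cells are responsible.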